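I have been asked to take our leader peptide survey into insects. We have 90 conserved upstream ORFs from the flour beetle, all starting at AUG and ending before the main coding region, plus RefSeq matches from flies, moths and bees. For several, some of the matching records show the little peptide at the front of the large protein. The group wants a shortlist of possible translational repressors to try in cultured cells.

Genes with authentic regulatory uORFs can also yield transcripts in which the two ORFs are fused. In plants, these can reach about a quarter of homologous records across distant lineages. Discarding a beetle candidate because of a few bee and moth fusions could therefore cost me a real repressor.

I will collect transcripts matching both ORFs and call each fused if the upstream match lies inside its largest ORF, in any frame. For families with ten or more transcripts, I will divide the fused count by the total.

The crucial job is choosing the threshold. Plants use 0.3, but I cannot assume that transfers. I must first score established insect regulators in the same database release and choose a line that keeps them. If there are too few, I will call the threshold provisional.

Survivors need the same peptide region conserved in three or more orders and median pairwise Ka/Ks below 0.5, using one sequence per order. Those just under my line get marked unresolved and stay available for native versus frameshifted reporter tests.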